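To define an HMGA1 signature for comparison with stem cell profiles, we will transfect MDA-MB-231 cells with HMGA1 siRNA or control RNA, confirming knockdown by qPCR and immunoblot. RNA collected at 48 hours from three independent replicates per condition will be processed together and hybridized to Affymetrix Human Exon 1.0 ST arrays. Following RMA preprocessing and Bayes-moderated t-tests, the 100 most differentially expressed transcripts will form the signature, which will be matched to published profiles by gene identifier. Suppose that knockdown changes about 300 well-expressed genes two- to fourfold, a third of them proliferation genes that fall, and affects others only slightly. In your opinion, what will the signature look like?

I'll start with what RMA and moderated t-tests rely on. They were built for good-quality RNA from comparable samples, in which most genes stay put and the overall intensity distributions are similar. Here I have one human cell line, samples processed together, and about 300 substantial changes among many thousands of expressed genes. HMGA1 is a chromatin protein, so I might otherwise worry about a global shift that quantile normalization would conceal, but the supposition that other genes change only slightly removes that concern.

Could noise or hybridization artefacts fill the top of the list with only three replicates? The real changes are 1 to 2 log2 units. For well-expressed genes in cultured cells, I'd roughly estimate a replicate standard deviation of 0.15 to 0.25, giving a standard error for the difference of 0.12 to 0.2. That puts real effects at around five to fifteen standard errors, and the top 100 will come from the stronger end. Noise would need to be severalfold larger to displace many of them, and variance moderation restrains genes that look significant through accidentally tiny variances. Probe affinity largely cancels between conditions, while summarizing many probes per transcript limits the influence of a few that cross-hybridize.

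I therefore expect a signature made almost entirely of real knockdown responses, comprising roughly the strongest and most consistently measured third of the 300 genes. Their measured changes should be around two- to fourfold, perhaps somewhat compressed by RMA, and HMGA1 itself will probably be among those that fall. If the proliferation genes have effect sizes and variances like the rest, roughly 30 to 35 will appear as a prominent downregulated group. The list should be suitable for the planned comparison, with that group likely to contribute overlap reflecting the growth program shared with dividing stem cells.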